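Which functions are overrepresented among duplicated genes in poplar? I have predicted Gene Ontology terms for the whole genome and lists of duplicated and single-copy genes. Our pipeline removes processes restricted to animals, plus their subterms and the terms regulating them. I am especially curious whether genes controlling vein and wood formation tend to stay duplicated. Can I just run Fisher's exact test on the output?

Your pipeline removes regulatory terms, which can erase the very category you care about. Regulation of vasculature development is used for plants even though its target process has been limited to vertebrates.

Before testing, pool experimentally backed terms from all green plants with plant-restricted terms and their ancestors. Judge each taxon conflict by its source annotations, keeping authentic plant biology and rebuilding the ancestry after any rejection. Return to the unfiltered predictions and lift disallowed ones to the nearest allowed ancestor on each path, as provisional labels. Then run Fisher's test with both gene lists treated identically.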